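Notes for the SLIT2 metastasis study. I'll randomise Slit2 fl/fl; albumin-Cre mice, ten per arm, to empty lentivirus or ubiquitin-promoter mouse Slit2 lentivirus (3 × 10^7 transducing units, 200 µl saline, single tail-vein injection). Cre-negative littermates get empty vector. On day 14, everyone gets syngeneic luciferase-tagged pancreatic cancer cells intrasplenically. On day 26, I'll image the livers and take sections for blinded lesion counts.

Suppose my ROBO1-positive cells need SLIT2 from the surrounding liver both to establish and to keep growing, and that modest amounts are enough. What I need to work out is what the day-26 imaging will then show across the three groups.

I expect strong liver signal in the Cre-negative controls, much weaker signal in knockouts given empty vector, and signal restored towards control levels in knockouts given Slit2 virus. Lesion counts should follow the same pattern, with fewer and smaller deposits in the unrescued knockouts.

Albumin-Cre removes the hepatocyte supply of SLIT2, so arriving ROBO1-positive cells will establish and grow poorly. Tail-vein lentivirus goes largely to the liver and spleen, and 14 days is ample for expression to begin. This dose will reach only a minority of liver cells, but SLIT2 is secreted and modest amounts suffice.

Could a single dose fade before day 26? That would take extensive silencing or loss of transduced cells. The vector integrates, adult hepatocytes turn over slowly, and the ubiquitin promoter generally stays active well beyond four weeks. Mouse SLIT2 is also a self protein that these mice still make elsewhere, so immune clearance is unlikely. One injection should cover both seeding and the twelve days of growth.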